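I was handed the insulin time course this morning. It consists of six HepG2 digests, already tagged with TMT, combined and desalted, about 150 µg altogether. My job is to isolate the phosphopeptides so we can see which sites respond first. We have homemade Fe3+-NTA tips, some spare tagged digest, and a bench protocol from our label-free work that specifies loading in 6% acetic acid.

That protocol was established without tags, and I cannot assume it carries over. TMT leaves the phosphate intact, yet tagged phosphopeptides tend to run through the tip in 6% acetic acid. I will equilibrate and load in 0.5% aqueous acetic acid, near pH 3, without acetonitrile.

My reporter ratios would hide any leak, since all six channels leave together. I will therefore try the spare digest first, desalting and re-enriching its flow-through and washes. Each peptide's first-eluate area divided by its total across both eluates gives me an optimistic recovery estimate.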